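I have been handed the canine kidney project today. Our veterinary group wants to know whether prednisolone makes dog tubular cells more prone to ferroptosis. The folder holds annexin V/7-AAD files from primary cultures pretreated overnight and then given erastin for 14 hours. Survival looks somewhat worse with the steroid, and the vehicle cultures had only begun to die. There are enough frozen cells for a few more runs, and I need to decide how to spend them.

I need later harvests most. In human tubular cells, dexamethasone can increase early death yet reduce later death, probably because receptor-driven ferritin induction and reduced iron outweigh glutathione loss. Repeating 14 hours would miss that switch.

I will fix pretreatment, sample until most controls die, and divide steroid viability by vehicle viability under erastin for each replicate and time. Reversal requires ratios below 1 and then above 1, plus a treatment-by-time interaction. I will measure labile iron, ferritin, and glutathione in both phases. The precedent is one human line, so dogs and prednisolone may differ.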